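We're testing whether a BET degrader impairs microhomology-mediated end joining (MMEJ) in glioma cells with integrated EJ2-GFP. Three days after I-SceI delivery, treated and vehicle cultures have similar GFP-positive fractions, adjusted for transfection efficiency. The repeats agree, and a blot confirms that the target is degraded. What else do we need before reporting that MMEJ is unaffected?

Treat the reporter cells with degrader or vehicle for three days without I-SceI, alongside your usual transfections. The BET inhibitor birabresib can produce EJ2-GFP fluorescence independently of the nuclease, masking inhibition. Whether that extends to your degrader is unknown, but such a bias would survive both repetition and transfection adjustment.

Equal backgrounds would support your interpretation. If the degrader adds a meaningful share of the nuclease-induced signal, report the assay as confounded and move to a non-replicating MMEJ plasmid cut in vitro, preferably with 6-base microhomologies set 10 bases back from the break.

Start treatment roughly two hours before transfection. For each condition, deliver cut and intact plasmids to separate wells with a differently colored marker. Collect flow data and check for cell cycle changes at 24 hours. Define F as (reporter-positive count × mean intensity)/(marker-positive count × mean intensity), then compare 100 × F(cut)/F(intact) across conditions.

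Polymerase theta knockdown should remove most of the signal, although this validates only the reporter and cannot expose degrader-induced background. Describe any plasmid inhibition as supporting evidence, because chromatin, replication and exposure time differ between the formats.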